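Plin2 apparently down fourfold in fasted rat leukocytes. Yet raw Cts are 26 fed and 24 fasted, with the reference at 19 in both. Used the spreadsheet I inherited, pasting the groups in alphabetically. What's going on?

Your Cts show Plin2 going up fourfold with fasting, and the spreadsheet has almost certainly swapped the groups. "Fasted" sorts before "fed", so if the sheet treats the first block as the control, it is reporting fed relative to fasted.

By hand, the fed ΔCt is 26 minus 19, or 7, and the fasted ΔCt is 24 minus 19, or 5. The ΔΔCt, fasted minus fed, is therefore -2. Fold change is 2^(-ΔΔCt), which gives 4. Reversing the comparison gives 0.25, exactly what you saw.

There are three places to look, in this order:

1. Check which group is the calibrator. If fasted comes out as 1 and fed as 0.25, possibly under the old column labels, paste the fed values into the control block.

2. If fed is already the control, check the subtractions. ΔCt should be target minus reference, and ΔΔCt should be each sample's ΔCt minus the mean fed ΔCt. Swapping the target and reference columns also inverts the result.

3. If those are right, check that the exponent has its minus sign, since 2^(ΔΔCt) would also give 0.25.

The quickest test is to enter dummy values in a copy. Set every Ct to 20, then change the target to 19 in the block meant for treated samples. A result of 2 means the formulas are fine and the paste order was the problem, while 0.5 means a formula is reversed.

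If the sheet is hard to follow, rebuild it with one row per rat and a group column, using AVERAGEIF to select the fed calibrator by name. Run statistics on the ΔCt values and convert to fold changes for presentation.

There is no need to repeat the qPCR, and an increase fits Plin2's response to the fatty acids released during fasting. Do recheck any other genes or experiments you pasted in the same way, because they will be inverted too.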